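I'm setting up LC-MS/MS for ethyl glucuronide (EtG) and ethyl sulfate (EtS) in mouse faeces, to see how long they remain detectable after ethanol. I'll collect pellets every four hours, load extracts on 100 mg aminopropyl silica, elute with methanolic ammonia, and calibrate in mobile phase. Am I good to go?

**Best answer**

Your samples will be far dirtier than your calibrants, and whatever copurifies with a target can mute it. Enzymes can miss an algal sugar polymer altogether in concentrated medium, possibly because other polymers inhibit them. Your eluent releases interferences from meconium, so I'd suspect faeces too. The markers could seem to disappear too early.

Compare spiked blank eluate with spiked solvent, and try the meconium scheme. There, ammonium hydroxide in acetonitrile (5:95) elutes EtS while EtG and interferences remain bound. A subsequent wash with 1% formic acid in methanol removes interferences, and after a methanol rinse and drying, 3% releases EtG. Use 1 mL each and evaporate the two eluates separately. Check every fraction from spiked pellets, easing the acid wash if EtG turns up in it.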